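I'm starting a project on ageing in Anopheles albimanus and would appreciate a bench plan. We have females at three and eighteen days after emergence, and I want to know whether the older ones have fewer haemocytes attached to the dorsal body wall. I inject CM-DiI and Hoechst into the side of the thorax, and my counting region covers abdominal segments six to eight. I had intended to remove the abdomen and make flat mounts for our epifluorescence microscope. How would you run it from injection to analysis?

Go ahead with your flat mounts. Dissection causes trouble with CM-DiI when the cells of interest lie beside the flight muscles, since disrupted fibres take up the dye and mask them. For the thorax or first abdominal segment, I would have you count through the cuticle of the whole animal. Segments six to eight are far from that tissue, so the usual preparation suits your question.

1. Code the two age groups so that the person counting cannot identify them, and process some of each in every session.
2. Prepare about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS just before use. Inject the same volume into each anaesthetised female, keeping the wound small.
3. Hold the living mosquitoes at 27°C for 20 minutes to let the haemocytes take up the label.
4. Anaesthetise them with cold and separate each abdomen from its thorax. Open it along the sides in PBS, then remove the ventral wall, gut and ovaries without scraping the dorsal surface.
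5. Rinse gently and lay the dorsal wall flat under a coverslip. Check that the last segments are complete and unfolded, applying the same exclusion rule to both ages.
6. Image promptly in both channels with constant settings, focusing through the depth of the tissue.
7. Count CM-DiI-positive cells that have a Hoechst-stained nucleus, from the front edge of segment six to the rear edge of segment eight.
8. Check that cells stand out comparably at both ages. Pigmentation and autofluorescence can change as mosquitoes get older, and poorer visibility could resemble a fall in numbers.
9. Sum the three segments for each female. Report the difference between the age groups with a confidence interval, treating the mosquito as the unit and allowing for session or rearing batch.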